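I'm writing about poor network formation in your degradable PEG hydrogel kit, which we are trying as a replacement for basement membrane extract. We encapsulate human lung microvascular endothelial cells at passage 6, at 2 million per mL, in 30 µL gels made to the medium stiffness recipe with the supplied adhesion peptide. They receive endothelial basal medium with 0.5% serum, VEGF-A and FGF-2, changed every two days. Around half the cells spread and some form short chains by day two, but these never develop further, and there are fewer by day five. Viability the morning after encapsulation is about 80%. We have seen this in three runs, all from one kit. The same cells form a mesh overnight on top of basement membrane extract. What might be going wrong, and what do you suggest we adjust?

The likeliest problem is too little survival support, compounded by low cell density. An overnight mesh on basement membrane extract is much less demanding than several days of tunneling through PEG. We suggest these adjustments, in order:

1. Enrich the medium. Basal medium with 0.5% serum is lean for these cells, which fits the decline after day two. Use complete microvascular medium with 5% serum and 50 ng/mL VEGF-A, changed daily.

2. Raise the density to about 5 million per mL so that chains can meet. If your assay allows, add human lung fibroblasts at 1 million per mL, since endothelial networks often regress alone.

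3. Use the softest recipe, keeping the adhesion peptide concentration unchanged. Fewer crosslinks make it easier for cells to spread.

To separate these in one run, compare your current and complete media in soft and medium gels at the higher density. Include your original condition and a soft coculture in complete medium, then image on days two and five with a final live/dead stain. Cells that remain alive but round implicate the gel, while spreading followed by death implicates support.

If only coculture works and you need endothelial cells alone, try fibroblasts on a separate insert. Your 80% viability is reasonable, but if spreading remains poor throughout, try an earlier passage and send us the lot number and images so that we can investigate the kit.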